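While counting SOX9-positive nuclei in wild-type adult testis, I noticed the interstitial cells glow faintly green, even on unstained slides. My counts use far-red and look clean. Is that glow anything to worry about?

No, that's almost certainly normal Leydig cell autofluorescence. Adult Leydig cells and neighbouring macrophages contain lipofuscin, a pigment that often glows in the green channel, and seeing it on unstained slides shows that it isn't coming from your antibodies.

Your SOX9-positive Sertoli nuclei sit inside the tubules, while this glow is cytoplasmic and between them. With a clean far-red channel, you can carry on counting as you are.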